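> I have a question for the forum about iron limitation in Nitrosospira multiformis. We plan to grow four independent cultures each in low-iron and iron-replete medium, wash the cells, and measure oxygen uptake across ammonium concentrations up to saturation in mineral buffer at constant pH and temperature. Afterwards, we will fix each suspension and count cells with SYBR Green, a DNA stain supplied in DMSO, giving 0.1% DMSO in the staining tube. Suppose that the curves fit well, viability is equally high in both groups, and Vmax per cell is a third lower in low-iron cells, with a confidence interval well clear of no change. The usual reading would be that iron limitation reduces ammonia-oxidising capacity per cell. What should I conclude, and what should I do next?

Let's see whether anything besides iron limitation could take a third off that rate. The DMSO catches my eye, because small organic sulfur compounds and solvents can interfere with ammonia monooxygenase. But follow the order of events: you measure oxygen uptake, fix the cells, and only then stain. The DMSO never meets a respiring cell, so it cannot have affected the curves.

Could the denominator be wrong, then? Iron-starved cells might be smaller or stain less brightly, but you are counting cells, so brightness matters only if some fall below detection. Missing dim low-iron cells would raise their apparent rate per cell, which works against your result. You would instead need to undercount the replete cells by about a third, perhaps through clumping, and nothing you describe suggests that. Extra dead cells in the low-iron suspensions would push things in the observed direction, but viability is equally high.

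What about substrate supply? The enzyme is generally understood to use ammonia, whose share of total ammonium depends on pH and temperature. You hold both constant, wash away the growth media and reach saturation, so neither unequal availability nor a change in affinity explains a lower plateau.

I also wonder whether oxygen uptake is a fair stand-in for ammonia oxidation. In washed suspensions of this autotroph, with ammonium as the supplied energy source, it should be. Background respiration is normally far too small to account for such a gap. The rate does reflect the whole pathway, including hydroxylamine oxidation and the iron-rich cytochromes, and smaller cells could simply contain less of that machinery. Those are possible mechanisms for lower capacity per cell, though, and they leave your claim intact.

With four independent cultures per group and an interval well clear of no change, I would be confident in the usual reading. Conclude that growth under iron limitation lowers maximal ammonia-oxidising capacity per cell by about a third under your assay conditions. Run the experiment as designed and, if that is the outcome, write it up with its confidence interval.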